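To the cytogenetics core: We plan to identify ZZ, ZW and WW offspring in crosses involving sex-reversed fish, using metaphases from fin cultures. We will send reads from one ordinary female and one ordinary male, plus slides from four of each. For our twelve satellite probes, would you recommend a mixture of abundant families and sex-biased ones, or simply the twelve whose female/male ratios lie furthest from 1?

Thank you for the details. The second design judges a probe by its quantity across the genome, although you will read it on particular chromosomes. A bulk measurement can't say which compartment a difference comes from, and can look identical for samples that are laid out quite differently.

With one fish per sex, an extreme ratio may only mean that those two differ at an autosomal cluster. That cluster would segregate independently of sex and give you wrong genotypes. Conversely, a ratio near 1 can conceal a W block diluted by autosomal copies, or a family on the long arm of Z and the short arm of W, which would let you count both at once.

We recommend the mixture, as the ratio would discard such probes. We would allot up to six places to families with normalized ratios of 2 or more, no male reads, or ratios below 0.75. We take the most abundant first, but retain scarce female-biased families because they can be exclusive to W. The remainder would include top-ranking and moderately abundant tandem families (about 0.1–0.25% of the genome), without regard to bias. The even split is a judgment call, so we would test every probe on your eight reference fish. Please include slides from the sequenced pair too.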